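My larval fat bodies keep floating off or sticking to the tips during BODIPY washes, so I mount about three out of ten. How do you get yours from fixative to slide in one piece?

Leave the fat body attached to the carcass until you mount it. Loose fat body floats and clings to plastic, whereas the carcass weighs it down and gives you a handle.

Tear off the posterior end in PBS, turn the larva inside out by pushing the head through with forceps, and fix in 4% formaldehyde for 20 to 30 minutes. From there:

- Work in a glass well under the stereoscope, changing the liquid with a fine tip and leaving enough to cover the tissue.
- Rinse tips in 1% BSA first to reduce sticking.
- Wash three times for 5 minutes in PBS, stain in about 1 µg/mL BODIPY 493/503 for 30 minutes in the dark, and wash twice more. Skip detergent, which can disturb the droplets.
- Lift each carcass by its cuticle into a drop of glycerol-based mountant on the slide, tease off the fat body, and discard the rest.
- Support the coverslip on tape spacers so the droplets aren't crushed, and image the same day if possible.

If you need to isolate the fat body first, move it between solutions in a small mesh basket. For small pieces, stick them to a poly-L-lysine slide in plain PBS, then fix and stain them in place.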